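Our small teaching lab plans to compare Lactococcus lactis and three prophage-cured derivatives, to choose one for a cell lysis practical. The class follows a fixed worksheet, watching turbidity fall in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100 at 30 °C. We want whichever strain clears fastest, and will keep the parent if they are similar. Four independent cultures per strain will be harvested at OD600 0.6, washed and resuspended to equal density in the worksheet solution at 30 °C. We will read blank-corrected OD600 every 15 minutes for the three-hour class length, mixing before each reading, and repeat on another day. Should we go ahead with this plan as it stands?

What you need to know is which strain clears fastest under the worksheet conditions, and your test uses the same buffer, detergent, temperature and duration as the class. That removes most of the usual worries about whether an assay measures the right thing.

Lysis in Triton and phosphate buffer depends largely on the cells' own peptidoglycan hydrolases. Without an inducing treatment, the prophages may contribute little, so curing them may make no difference. That would matter if you were testing what prophage lysins can do, but you have already decided to keep the parent if the strains are similar. Likewise, a derivative might differ because of an incidental mutation acquired during curing, but it would serve your practical equally well whatever the cause.

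Autolysis varies with growth phase, and harvesting every culture at OD600 0.6, then washing and matching densities, controls that adequately. Settling could masquerade as clearing, particularly if the strains differ in chain length, but you mix before each reading. Turbidity is also an imperfect measure of the number of cells lysed, yet falling turbidity is precisely what the students will be watching. Readings every 15 minutes give thirteen points per curve, enough to reveal a difference that would be noticeable in a three-hour class. Four independent cultures and a second day will show whether any lead exceeds ordinary variation between preparations.

I see little risk that this comparison will lead you to the wrong strain for the practical, so go ahead as planned.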